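Why would an antibody ignore a protein that is right in front of it? Under the electron microscope, some antibody fragments decorate single subunits of the HIV envelope protein but leave its closed trimers untouched. You might think that they break trimers apart. More probably, each subunit shields the site on its neighbour.

Now take a bacterial surface protein with one amino acid changed. Antibody staining vanishes, as though export had failed. Yet the protein is outside and working, and the same antibody finds it unfolded on a blot. Its new fold probably tucks the sites away.

In each case, recognition depends on the form in which the target is presented.

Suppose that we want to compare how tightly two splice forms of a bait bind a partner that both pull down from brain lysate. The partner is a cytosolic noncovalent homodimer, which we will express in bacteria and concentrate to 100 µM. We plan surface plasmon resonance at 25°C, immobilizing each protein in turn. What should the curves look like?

Notice that we may have changed the presentation. Lysate can contain unpaired subunits, while our stock will be mostly dimers. Our baits stand where the antibodies stood, and pairing could do what the closed trimer or altered fold seems to do. If the baits bind only monomer, every curve could be flat in both orientations, and we would wrongly call both interactions indirect. This behaviour is known from just one protein pair, where the site apparently lies in the dimer interface.

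So we attach the dimer thinly, by gentle amine coupling, and record its signal. If the intact proteins don't bind, we try a 30–60 second pulse of 10 mM glycine, using the mildest effective pH between 3 and 2. We confirm that the immobilized signal halves as the untethered subunits wash away. Then we inject both splice forms again at 0.05–25 µM, alongside an unrelated control protein, and compare their binding to the monomer.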